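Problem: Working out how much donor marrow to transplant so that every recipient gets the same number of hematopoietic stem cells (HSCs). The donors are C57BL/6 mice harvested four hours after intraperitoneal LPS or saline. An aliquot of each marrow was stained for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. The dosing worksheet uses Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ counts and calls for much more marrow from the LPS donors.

Low counts like these arise when HSCs turn down CD201 within hours of LPS and slip out of the gate while remaining in the marrow. Following the worksheet would give the LPS recipients extra HSCs.

Recount all donors as live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, which should be stable at four hours. Evidence for that stability is limited, so compare Sca-1 and c-Kit intensities between groups. Then use marrow volume = desired HSC number ÷ HSC concentration, recording CD201 separately. This matches phenotypic HSC doses, and the transplant tests function.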